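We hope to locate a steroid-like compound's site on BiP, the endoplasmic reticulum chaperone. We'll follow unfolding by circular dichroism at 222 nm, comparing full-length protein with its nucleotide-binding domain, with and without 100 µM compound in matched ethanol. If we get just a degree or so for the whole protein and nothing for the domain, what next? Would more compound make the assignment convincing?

"With and without" tests everything about an additive at once, including properties that it shares with countless others, and the favoured explanation collects all the credit. Bacterial geneticists can be fooled this way when the sugar used to switch on a restored gene corrects the mutant's defect by itself. For you, the unintended contribution would probably be scattered hydrophobic contacts. More compound could increase them, strengthening your belief in a site that isn't there.

Try a detergent first. On the related Hsp70, one can cause a 1–2°C rise that is missing from the isolated domain, so this pattern is insufficient to place a site. Evidence from different groups conflicts, and for BiP I only suspect it. Melt both constructs with 100 µM CHAPS in the same ethanol, noting whether each melting point rises or falls and by how much. Then run surface plasmon resonance in twofold steps down from about 200 µM, if soluble, including a known ligand. If the compound resembles CHAPS and never saturates, report a domain-dependent interaction with no evidence of a specific site over that range.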